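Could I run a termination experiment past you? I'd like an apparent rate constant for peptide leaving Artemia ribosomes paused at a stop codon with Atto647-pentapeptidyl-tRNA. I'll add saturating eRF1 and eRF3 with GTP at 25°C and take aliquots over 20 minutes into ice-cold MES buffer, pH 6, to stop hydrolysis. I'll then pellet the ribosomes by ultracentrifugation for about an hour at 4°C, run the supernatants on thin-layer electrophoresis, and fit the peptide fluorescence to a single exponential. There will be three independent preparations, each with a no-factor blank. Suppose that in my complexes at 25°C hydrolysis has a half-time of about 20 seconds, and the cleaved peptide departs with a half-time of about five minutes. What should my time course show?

Your half-times mean that early aliquots will be full of peptide that is cleaved but still on the ribosome. At one minute, about 88% is cleaved but only about 7% has left. Cold MES stops further hydrolysis, but nothing in it holds that cleaved peptide in place, and the spin gives it another hour to leave.

Cold would have to stretch the departure half-time to many hours to make this negligible. Assuming roughly two- to threefold slowing per ten degrees, it becomes only 20 to 50 minutes. Something like half or more could escape during handling and centrifugation, and late aliquots won't compensate for the inflated early ones. Electrophoresis cannot tell when the peptide left, and the no-factor blank will look clean because its peptide remains attached to tRNA.

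I'd therefore expect a large early rise with a half-time near 20 seconds, mostly finished within one or two minutes, followed by a smaller five-minute tail from whatever stays bound during separation. A single exponential will overestimate departure, tending towards the hydrolysis constant of about 2 per minute instead of 0.14 per minute. To measure departure, follow anisotropy continuously at 25°C, or separate within seconds by rapid filtration.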